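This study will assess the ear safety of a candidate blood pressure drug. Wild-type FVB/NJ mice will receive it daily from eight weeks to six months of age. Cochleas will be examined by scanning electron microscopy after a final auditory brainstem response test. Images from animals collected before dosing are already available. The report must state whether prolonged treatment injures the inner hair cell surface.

The reference group will be vehicle-treated mice collected at six months and imaged at matching cochlear positions and angles. The predose images are unsuitable because healthy FVB/NJ cuticular plates can become larger and knobbed by about four months, and later spread over adjacent supporting cells. That change could be wrongly blamed on the drug. Since it has been described in just one colony, the vehicle group will establish its extent here.

Limits for apical area and knob appearance will be set separately from that group. Uncertain protrusions will undergo transmission electron microscopy in radial sections. A continuous, evenly dense plate will be classed as normal, and a fragmented or sidelined plate as pathological. Confocal evidence of microtubules within central gaps in actin and spectrin will support injury, provided that six-month controls lack this pattern.

For each animal, affected cells will be divided by cells examined, separately for plates and bundles. Both fractions will be compared between groups and plotted against amplitude loss at the matching frequency. Preserved hearing will not be taken as proof of unchanged plates.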